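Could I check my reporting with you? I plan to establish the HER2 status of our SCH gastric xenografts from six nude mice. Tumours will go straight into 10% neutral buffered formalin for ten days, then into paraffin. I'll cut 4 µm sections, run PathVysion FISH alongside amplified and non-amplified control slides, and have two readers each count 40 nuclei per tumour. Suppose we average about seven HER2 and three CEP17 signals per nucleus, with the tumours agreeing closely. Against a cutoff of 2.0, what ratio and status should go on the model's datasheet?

It helps to follow a tumour cell from excision onwards. It goes straight into formalin, which reaches it within hours in a small or sliced tumour, leaving little opportunity for autolysis. Over the next day or two, its chromatin becomes cross-linked in place. For the remaining days, cross-links accumulate, but the neutral buffer limits the acid damage that would destroy the DNA. Its HER2 and centromere copies are still there when you section it.

The question is whether the probes can reach them, since ten days exceeds the usual clinical window of 6 to 72 hours. Extra cross-linking can dim signals, and the smaller HER2 target could drop out first. To take your ratio below 2.0, you would need to lose more than one HER2 signal in seven with CEP17 unchanged, but your counts already include any such loss. Preferential HER2 loss would mean that the true ratio is higher, leaving the status unchanged. A false positive would require the true CEP17 count to exceed 3.5 with no HER2 loss, which is unlikely for the more robust signal. Troublesome overfixation usually shows up as weak or unscorable hybridization, and consistent counts of seven and three argue against it. You may simply need somewhat longer protease digestion than the control slides do.

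At sectioning, the nucleus may lose part of its volume, and some signals with it. That affects both targets roughly in proportion, and 4 µm is a standard thickness for this cutoff.

I would enter a HER2/CEP17 ratio of about 2.3 and the status HER2-amplified by FISH. Include the means of about seven HER2 and three CEP17 signals per nucleus, which show that the amplification is low-level, and record the ten-day fixation with the method.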